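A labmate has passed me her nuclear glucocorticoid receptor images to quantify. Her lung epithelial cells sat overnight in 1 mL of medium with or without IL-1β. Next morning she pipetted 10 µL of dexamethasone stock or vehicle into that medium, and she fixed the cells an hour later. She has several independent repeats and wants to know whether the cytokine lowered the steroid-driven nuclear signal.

Overnight IL-1β can look ineffective when the steroid arrives in replacement medium, because inhibition seems to need the cytokine to remain during the challenge. Here the dexamethasone went straight into the overnight medium, so exposure was continuous and the ordinary comparison answers her question. For each repeat, I will calculate 100 × nuclear intensity with cytokine and steroid / nuclear intensity with steroid alone. I will then report the mean and its confidence interval across repeats as the effect of IL-1β present before and during the challenge.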